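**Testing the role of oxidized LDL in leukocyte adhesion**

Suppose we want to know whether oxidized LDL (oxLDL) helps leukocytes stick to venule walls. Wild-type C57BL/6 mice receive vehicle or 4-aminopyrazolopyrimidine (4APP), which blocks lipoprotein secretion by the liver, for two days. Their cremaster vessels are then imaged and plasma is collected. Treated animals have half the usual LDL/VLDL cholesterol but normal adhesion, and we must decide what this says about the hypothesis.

Measure oxLDL per mL of plasma before interpreting adhesion. Protect samples with EDTA and antioxidants, probe equal volumes with the oxidized-phospholipid antibody E06, and require a fall exceeding assay and vehicle variation.

Cholesterol cannot establish depletion because, relative to vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. When 4APP halves LDL, oxidation of the remainder can nearly double, leaving exposure near 100%. Evidence for this offset is limited to brief dosing, so check each regimen. If oxLDL persists, reduce oxidation too, comparing drug with vehicle in mice lacking the oxidase Nox2.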